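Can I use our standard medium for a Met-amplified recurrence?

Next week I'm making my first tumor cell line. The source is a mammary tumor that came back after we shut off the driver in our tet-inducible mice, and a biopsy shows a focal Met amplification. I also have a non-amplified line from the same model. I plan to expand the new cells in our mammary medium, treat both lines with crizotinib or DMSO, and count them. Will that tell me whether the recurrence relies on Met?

It might, but order recombinant hepatocyte growth factor (HGF) before you harvest. The well-known MET-amplified human lines signal without ligand, yet yours may have relied on HGF from the surrounding stroma. Serum, EGF and insulin won't necessarily fill that gap. If your DMSO wells hardly grow, they will resemble the treated wells even when the cells depend on Met.

**Put HGF in on day one.** Seed the bulk of the digest with 250 ng/mL, and keep a small flask without it. For the base, use DMEM plus 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, leaving out doxycycline. Waiting until the culture struggles could let non-amplified cells take over, although that risk is inferred.

Run Met qPCR on the tumor and the first few passages, relative to a reference gene and normal tissue. Falling copy number points to overgrowth or a lost amplicon. Freeze stocks, then step HGF down to the least that maintains both growth and amplification, since 250 ng/mL is only a workable starting point.

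**Give both lines four conditions.** Use DMSO, HGF, 500 nM crizotinib, and HGF with crizotinib, matching the solvent throughout. Count at the start and after three days, and convert to doublings with log2(final count/starting count). Judge each drug arm against the control with the same HGF level, and never claim resistance if that control didn't expand. Blot for phospho-Met too, which should go up with ligand and down with drug.

If growth needs HGF and crizotinib cancels it, the line is ligand-dependent. Similar growth everywhere indicates Met independence. If it grows unaided and still responds to crizotinib, suspect constitutive or autocrine signaling and drop the supplement, which could dampen the response.

There is little direct evidence on how common this is, and other groups report mixed outcomes. Growing cells in HGF may also favor those that need it, so use your unsupplemented flask to check for yourself.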